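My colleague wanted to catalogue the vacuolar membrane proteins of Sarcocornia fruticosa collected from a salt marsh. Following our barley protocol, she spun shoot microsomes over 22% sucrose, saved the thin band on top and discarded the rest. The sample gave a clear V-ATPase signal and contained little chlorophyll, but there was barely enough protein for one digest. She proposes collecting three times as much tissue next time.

Before scaling up, she should find out where the tonoplast went. A clean band may hold only a small share of it. In the related Salicornia bigelovii, shoot tonoplast settles at an estimated 26–31% sucrose, below her cut. Sarcocornia may differ and needs its own measurement. I recommend a continuous 20–45% (w/w) gradient, run cold at 100,000 × g for about 14 hours. She should read twelve fractions by refractometry, calculate each one's share of total V-ATPase and check contaminant markers. Later preparations can be collected between steps flanking that peak.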